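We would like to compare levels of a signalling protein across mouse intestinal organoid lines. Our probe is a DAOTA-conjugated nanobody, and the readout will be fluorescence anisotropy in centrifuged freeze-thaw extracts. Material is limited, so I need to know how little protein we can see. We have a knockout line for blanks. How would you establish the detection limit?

First compare an irrelevant DAOTA nanobody in spun extract and buffer. In HEK293T lysate, spinning leaves high background that warm nuclease treatment lowers; organoids need checking. If your extract reads higher, lyse in PBS with 5 mM MgCl2, Triton X-100 and protease inhibitors, add UltraNuclease (2 µL per 10^7 cells), and incubate for 1.5 hours at 37 °C before spinning. Include iced and enzyme-free warm portions, since warming itself may contribute. If background falls and your protein survives, set the limit from treated knockout extract at matching concentration.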